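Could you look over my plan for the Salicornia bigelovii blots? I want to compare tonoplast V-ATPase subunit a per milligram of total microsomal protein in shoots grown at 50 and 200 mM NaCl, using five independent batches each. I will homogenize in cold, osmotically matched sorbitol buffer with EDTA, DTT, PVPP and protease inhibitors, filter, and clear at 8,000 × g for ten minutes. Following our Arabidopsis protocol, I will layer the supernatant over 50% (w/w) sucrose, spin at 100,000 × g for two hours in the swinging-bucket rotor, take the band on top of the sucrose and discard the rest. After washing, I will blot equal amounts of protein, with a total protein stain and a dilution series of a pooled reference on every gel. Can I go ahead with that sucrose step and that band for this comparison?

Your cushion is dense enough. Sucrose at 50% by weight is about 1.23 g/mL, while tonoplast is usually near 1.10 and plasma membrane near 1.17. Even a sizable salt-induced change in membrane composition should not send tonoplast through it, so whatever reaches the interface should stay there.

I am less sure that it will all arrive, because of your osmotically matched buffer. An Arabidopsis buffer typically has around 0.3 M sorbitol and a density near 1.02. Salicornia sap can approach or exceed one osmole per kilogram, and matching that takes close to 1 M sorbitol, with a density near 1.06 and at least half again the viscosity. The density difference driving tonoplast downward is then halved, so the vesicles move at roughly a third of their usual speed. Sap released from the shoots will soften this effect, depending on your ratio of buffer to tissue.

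Slower travel would cost you tonoplast if the spin were only just long enough in ordinary buffer, so how much allowance do you have? Microsomes are routinely brought down in thirty to sixty minutes at 100,000 × g, and you are giving them two hours. That largely absorbs the slowdown even at the high end of the sorbitol range. The buffer also stays lighter than the membranes at either salinity, so they will move toward the cushion and collect on it.

The band should thus be a broad microsomal fraction with the tonoplast included, which is exactly what your denominator requires. You do not need to know where tonoplast would sit relative to the other membranes, because you are collecting them together. Your additives cover proteolysis and phenolics, and washing should remove soluble carryover without stripping the integral subunit a. The protein stain and pooled reference then let you compare the five batches across gels.

I would use the sucrose step as written, collect that band and proceed with the blots.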